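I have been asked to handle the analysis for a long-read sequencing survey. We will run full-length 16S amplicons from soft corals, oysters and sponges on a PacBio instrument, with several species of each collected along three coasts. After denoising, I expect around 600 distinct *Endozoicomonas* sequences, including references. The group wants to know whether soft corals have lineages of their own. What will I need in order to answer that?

With hundreds of *Endozoicomonas* 16S sequences, likelihood, parsimony and Bayesian trees disagree, pair by pair, on about two-thirds of their splits. That happens with near-full-length sequences, so I cannot expect long reads to make one tree sufficient. Nobody knows the cause. What helps me is that several host-specific clades hold under all three methods.

My variants may also include divergent copies from the same genome. I will type both reads and references, starting from differences between copies within sequenced genomes, then keep the dominant type and tally what each host loses. This might stop sequences grouping by copy, but the benefit is unproven, and the tree will remain largely unresolved.

The main job comes after realigning with references from other hosts. I will run all three methods on that alignment, check Bayesian convergence, record the fraction of splits each pair does not share, and take the strict consensus.

I will call a clade soft-coral-specific only if it appears in all three trees and comes exclusively from soft corals of several species and sites. Anything that collapses goes down as unresolved.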